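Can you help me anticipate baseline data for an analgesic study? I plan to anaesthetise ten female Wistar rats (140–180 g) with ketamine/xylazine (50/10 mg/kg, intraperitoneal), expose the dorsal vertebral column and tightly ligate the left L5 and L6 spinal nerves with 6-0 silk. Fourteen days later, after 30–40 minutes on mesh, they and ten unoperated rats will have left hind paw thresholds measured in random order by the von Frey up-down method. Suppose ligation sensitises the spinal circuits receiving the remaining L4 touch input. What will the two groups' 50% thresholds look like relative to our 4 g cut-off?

The obvious expectation is that ligated rats will fall below 4 g while unoperated rats stay well above it. With L4 touch input feeding sensitised spinal circuits, normally innocuous filaments will provoke withdrawal. As rough estimates, expect 1–3 g after ligation and 12–15 g in unoperated animals, many of which will reach the top of the usual filament range.

Because the comparison group has no surgery, the anaesthesia and exposure could in principle contribute to that gap. To change the reading, they would have to leave the paw markedly hypersensitive two weeks later. Ketamine and xylazine wear off within hours, the wound is on the back, well away from the tested skin, and incisional sensitivity generally subsides over several days to a week or so. Any residue might lower thresholds slightly, but is very unlikely to take them from around 15 g to below 4 g.

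The expectation therefore holds. You should see two clearly separated groups, with most or all ligated rats meeting your allodynia criterion because of the nerve injury.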